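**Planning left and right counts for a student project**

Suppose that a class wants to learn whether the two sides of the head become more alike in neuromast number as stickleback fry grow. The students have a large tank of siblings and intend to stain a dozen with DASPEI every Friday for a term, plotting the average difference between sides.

**Likely problem.** Repeated DASPEI makes neuromast labelling unreliable in growing sticklebacks, so missed organs could pass for asymmetry. The evidence is merely anecdotal, and findings vary by lab.

**Check.** Restain a few fry all term. Each Friday, compare their counts and brightness with those of equally developed siblings stained for the first time, keeping handling, anaesthesia and imaging alike. A decline in the restained fry alone points to repetition.

**Action.** Build the class graph from fresh fry each week, covering a range of sizes, and give each of them DASPEI only once.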